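Sulfur-modified building blocks help folded DNA particles survive in serum, but only in modest amounts. With more, the strand is still synthesised, yet the particles misfold and degrade, possibly because base pairing weakens.

Ultraviolet light similarly produces many bacterial mutants at low doses but sometimes few at high ones, probably through excessive killing. Both treatments have an optimum that only the desired outcome reveals.

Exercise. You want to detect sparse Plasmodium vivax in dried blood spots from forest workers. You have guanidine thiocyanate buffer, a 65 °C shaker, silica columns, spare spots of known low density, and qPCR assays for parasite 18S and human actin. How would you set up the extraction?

Solution. Lysis time is the adjustable dose here. Choosing it by actin would resemble choosing the particles by synthesis yield, and could favour a setting that misses infections.

In the related P. falciparum, overnight lysis under these conditions can make scarce parasite DNA undetectable even as human DNA recovery rises. Nobody knows why, so for P. vivax this is a suspicion to test.

Start with one hour, followed immediately by purification. Compare it with two hours and overnight, using at least three low-density spots per condition and duplicate reactions. A real loss should appear as a later or absent parasite Ct, whatever actin does. Choose by that Ct, stay within one to two hours unless it supports longer, and carry a weak positive spot and a blank through every batch.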